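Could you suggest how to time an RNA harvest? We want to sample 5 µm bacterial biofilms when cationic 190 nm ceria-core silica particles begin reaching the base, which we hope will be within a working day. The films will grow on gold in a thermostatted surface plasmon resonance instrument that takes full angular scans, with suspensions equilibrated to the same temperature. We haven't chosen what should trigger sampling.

Most people would ask about thermal drift, but your thermostat and equilibrated suspensions take care of that. The harder matter is detecting an onset in a specimen that is itself changing. If an arrival drives a signal up while the specimen drives it down, the upturn marks the moment one overtakes the other, which may be long after arrival begins.

The resonance angle has this weakness. It reports on the lowest 300–400 nm, where incoming particles add material and the biofilm probably loosens at the same time. It can decline for around eight hours whether particles get in or not. Wait for it to rise and you could harvest many hours late, mistaking an established transcriptional response for the initial one.

Trigger on the reflectivity at the plasmon minimum. Scattering near the gold makes the dip shallower even while the angle is falling, so this gives earlier notice. Avoid the waveguide feature, which can be weak and may be gone when you need it.

Fit each dip locally, with no scan-by-scan rescaling. Minimum reflectivity rises and subsides during growth, so wait for both it and the angle to plateau before injecting. Follow its change from that moment, less the change in a particle-free control, and harvest when it stays above replicate variation over successive scans. Because restructuring can also raise it, use confocal imaging in a pilot run to check that particles are at the base when your trigger fires.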